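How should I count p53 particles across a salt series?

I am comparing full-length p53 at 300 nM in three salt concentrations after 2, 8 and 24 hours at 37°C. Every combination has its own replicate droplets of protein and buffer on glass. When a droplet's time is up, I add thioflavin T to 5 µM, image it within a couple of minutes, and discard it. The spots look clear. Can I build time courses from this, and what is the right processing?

Yes, you can, and you can keep your staining as it is.

The thing to establish in an experiment like this is whether the protein aggregates in the presence of the dye. During continuous imaging, thioflavin T is there throughout, and as little as 10 µM can hold back the assembly of dilute p53. In that design, you would begin at 1 µM and verify it against a reaction grown without dye. Your droplets contain only protein and buffer until their last couple of minutes, and you never return to them. Each image therefore reports hours of undisturbed growth. Cutting the dye would not make that growth more authentic, and it might make small particles harder to find.

I would proceed as follows.

1. Use one filtered dye stock, with its concentration measured by absorbance. Keep the added volume and the delay before imaging constant.
2. Continue growing the samples on the glass you image, as sticky particles get lost in transfers. Keep the chambers sealed and humidified, with droplets away from the walls.
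3. Image preselected positions at fixed settings, including a stained protein-free blank for each salt concentration.
4. Average roughly 50 exposures of 50 ms per field, bandpass filter the result, and find spots with one detection rule.
5. Record the count per field and each spot's area. Obtain its corrected brightness by adding up (I − B)/B across its pixels, with I the pixel value and B the background.
6. Subtract the matching blank count, average the fields within each droplet, and plot the results against incubation time. Calculate uncertainty across droplets, since those are your replicates.

If you later want aggregate mass, measure the soluble protein and subtract it from the initial 300 nM. For comparing particle numbers, your present design is sufficient.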